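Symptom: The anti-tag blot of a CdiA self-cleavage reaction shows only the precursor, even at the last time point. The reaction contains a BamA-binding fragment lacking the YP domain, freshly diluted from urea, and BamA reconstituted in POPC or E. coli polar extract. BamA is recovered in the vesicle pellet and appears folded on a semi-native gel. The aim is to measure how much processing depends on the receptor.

Likely cause: Neither lipid supports this reaction, however healthy the BamA is. Even competence in barrel folding is no guide, because CdiA seems to bind BamA and then insert on its own. Cleavage calls for saturated C10–C14 phosphatidylcholine and improves with chain length within that range.

Remedy: Switch to DMPC.

1. Add 40 µl of sonicated 20 mg/ml DMPC to 200 µl of 10 µM BamA in Tris-buffered saline (pH 8, 0.03% dodecyl maltoside).
2. After five minutes on ice, dilute with 8 ml of detergent-free buffer and chill for 30 minutes.
3. Pellet for two hours at 250,000 × g, resuspend in 200 µl, and sonicate until translucent.
4. React 2.5 µM BamA with 1 µM CdiA for four hours at a constant 25 °C.

Verification: Divide the cleaved band by the sum of both bands. Look for upwards of two-thirds, against about a tenth in identically prepared empty vesicles. That background is too small to justify a more restrictive lipid.

If the fault persists: Check insertion by pelleting and carbonate washing. Most CdiA should resist extraction within half an hour.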